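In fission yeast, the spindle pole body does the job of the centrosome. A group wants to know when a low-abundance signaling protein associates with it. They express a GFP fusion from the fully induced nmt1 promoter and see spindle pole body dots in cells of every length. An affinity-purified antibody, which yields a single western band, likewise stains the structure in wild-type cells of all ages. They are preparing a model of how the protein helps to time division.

**1. The usual first step would be to model the protein as always bound. Why is that premature?**

Each observation has its own route to false permanence. Strong expression can load the pole at the wrong stages, and the antibody could detect a similarly sized structural protein. Matching results exclude neither fault.

**2. Which experiment should the model rest on?**

The group should fuse mNeonGreen to the chromosomal gene under its own promoter, verify it by PCR, and film cells that also carry red tubulin. They should time the dot's appearance and loss against spindle formation, anaphase and cytokinesis. A dim dot calls for tandem mNeonGreen, which adds light without adding more of the protein. Growth and mitotic duration should match the untagged strain.

**3. Suppose the dot now appears only around mitosis. What may they conclude?**

They should favor transient recruitment if the strain is healthy, describing the protein as "not detectable" at other times. A faint pool or a tag effect remains possible. Blaming the antibody requires further evidence, such as staining that persists after deletion or depletion.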